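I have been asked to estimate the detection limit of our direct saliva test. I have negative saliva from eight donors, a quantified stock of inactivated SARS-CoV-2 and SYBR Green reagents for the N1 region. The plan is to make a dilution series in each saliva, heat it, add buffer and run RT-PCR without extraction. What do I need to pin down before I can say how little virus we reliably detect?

The limit will depend on which wells come up, so loading matters. My instinct is to vortex each tube and pipette at once for a representative aliquot. In this assay, that raises Ct, hardly at all in some spiked salivas but enough in others to erase a positive. I would be blaming the chemistry for misses caused by my handling. Resuspended particles probably inhibit the reaction, and my main job is to keep them out of the tip.

For each dilution, I will heat 40 µL at 95 °C for 30 minutes and add 40 µL of 2× TBE-Tween, finishing all mixing then. The tubes will stand at room temperature for at least five minutes. I will move 5 µL of supernatant into 15 µL of master mix. Any tube whose sediment I disturb gets to settle again.

Labs differ in what they find here, so I want our own comparison before the series. I will spike each donor's saliva at about a million genome copies per mL, heat and buffer it, and split it. One portion will be mixed just before loading and the other left to settle, with replicates of both on one plate. Repeatably later or missing Ct values in the mixed portions mean our assay is affected, even if only a few donors show them.

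Settling won't prevent every miss. Roughly one spiked saliva in ten still reads negative, for unknown reasons, and RNase P amplifies in those samples anyway. I should therefore show detection donor by donor, keep the failures in the report, and state that a negative does not exclude infection.

I will run the comparison first, then estimate the limit from settled supernatants and write the settling time beside the figure.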